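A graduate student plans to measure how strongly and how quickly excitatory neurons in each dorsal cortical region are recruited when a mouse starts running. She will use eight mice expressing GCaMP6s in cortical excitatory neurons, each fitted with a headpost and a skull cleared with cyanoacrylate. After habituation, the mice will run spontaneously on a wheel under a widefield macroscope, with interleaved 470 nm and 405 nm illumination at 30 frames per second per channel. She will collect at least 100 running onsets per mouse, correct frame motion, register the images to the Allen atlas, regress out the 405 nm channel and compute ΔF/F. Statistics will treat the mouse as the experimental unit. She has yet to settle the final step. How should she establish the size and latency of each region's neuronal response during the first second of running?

Running changes the blood in the cortex as well as the firing of its neurons. Arteries can begin to dilate within the first second, and because hemoglobin absorbs both excitation and emitted light, fluorescence can shift without any change in calcium. The natural analysis, averaging ΔF/F around onset, measures neurons only if that shift has been removed.

Several other worries are already covered. A hundred onsets per mouse should tame random noise, motion correction handles lateral movement, and treating the mouse as the unit prevents inflated significance. GCaMP6s is slow, so latencies will describe calcium signals rather than first spikes, but a shared indicator still allows useful regional comparisons.

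The 405 nm regression deserves more thought. GCaMP is nearly insensitive to calcium at that wavelength, which makes it a sensible reference. However, violet light is absorbed more strongly than blue and samples shallower tissue, and the two respond differently to blood oxygenation. One regression coefficient may therefore fail to cancel both volume and oxygenation changes. Moreover, neural activity and blood flow both follow running, so the fit can remove some real signal. Nothing in her plan tests how well the correction works at this particular moment.

Would averaging rescue her? It would not, because a residual tied to running recurs on every trial and in every mouse. Since vascular responses differ across the cortex, it could make one region look reproducibly weaker or later than another. Some residual is likely, although it may prove small beside a strong GCaMP response. She can measure it with a fluorophore that ignores calcium.

She should therefore run a few mice expressing GFP in cortical excitatory neurons through the same surgery, running task and processing. For both groups, she should average each region around wheel movement onset within each mouse, using a preceding still period as baseline. Size is then the mean ΔF/F over the first second, and latency is the time to half of the peak in that window, which avoids the way a fixed threshold favors large responses. Where corrected GFP traces are small relative to the GCaMP responses and their regional differences, she can report both measures as neuronal. Where they are comparable, she should report that region as unresolved.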